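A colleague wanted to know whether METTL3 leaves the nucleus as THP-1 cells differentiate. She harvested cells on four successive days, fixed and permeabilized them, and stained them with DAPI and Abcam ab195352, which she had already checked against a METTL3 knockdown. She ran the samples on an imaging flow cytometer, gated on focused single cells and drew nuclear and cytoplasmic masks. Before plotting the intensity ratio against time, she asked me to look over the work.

The gating and masks are reasonable, but the staining needs repeating. In immunofluorescence, ab195352 sees nuclear METTL3 and largely misses the cytoplasmic pool, even though it detects both on denaturing blots. An imaging cytometer depends on the same binding in fixed cells as a microscope does. Her ratios would be inflated, and relocation could look like nuclear loss or no change. Her knockdown established only that the visible signal is specific. Redrawing masks cannot recover unlabeled protein.

I recommended the following.

1. Stain fresh samples with Proteintech 15073-1-AP. Pick the dilution that best distinguishes control from knockdown cells within both masks, because diffuse background can pass for cytoplasmic protein.
2. Include cells with cytoplasmic METTL3. Breast cancer cells given 5 mM aspirin plus 3 mM nicotinamide for 24 hours are one option. She should not assume THP-1 cells respond likewise.
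3. Fractionate parallel cultures for every day and control. Blot whole-cell, nuclear and cytoplasmic lysates for METTL3 and purity markers.
4. If feasible, express tagged METTL3 in depleted cells, and confirm that tag and METTL3 staining shift together under her fixation protocol.
5. Once the positive control is detected, calculate (nuclear mean − nuclear background) / (cytoplasmic mean − cytoplasmic background) per cell. Plot each compartment separately as well.

The cytometer and the blots should agree on direction, although their numbers may differ. She should distrust the stain if clean cytoplasmic fractions gain METTL3 while the cytoplasmic mask stays flat, or if nuclei dim without cytoplasmic gain while total protein holds steady.

The evidence for this antibody difference comes from one laboratory, so these checks matter for her cell type and each lot. There is no correction factor for her existing files, and it is unknown whether another fixative would help. If she cannot obtain the replacement, she can answer her question by blotting fractions with ab195352.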